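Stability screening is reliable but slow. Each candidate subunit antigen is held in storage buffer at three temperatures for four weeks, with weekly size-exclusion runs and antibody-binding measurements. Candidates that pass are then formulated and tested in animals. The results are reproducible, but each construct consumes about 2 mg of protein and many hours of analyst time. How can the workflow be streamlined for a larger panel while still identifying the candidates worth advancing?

Put a short stress screen in front of the four-week study, and reserve the full protocol for the best few candidates.

Start with expression yield, one analytical SEC run, a nanoDSF melt and binding to one or two conformational antibodies, and drop anything clearly aggregated or misfolded. Hold the rest for a week at 40°C, or lower if that is within about 10°C of their melting onset, then repeat SEC and binding against a frozen reference. With 10 µg injections and plate-based ELISA or BLI, this should take about 200 µg per construct. Rank mainly on retained binding and recovery of the correct SEC peak, since melting temperature alone can be a poor guide to storage stability.

Before relying on the screen, run six to ten previous candidates through it, including failures, and set a lenient cutoff that keeps the known good ones. Your existing data may already show whether week one at the highest temperature predicts the final result. If it doesn't, keep four weeks but measure only the start and end at two temperatures.

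Advance roughly the top quarter, plus any borderline designs with especially attractive epitopes. Stagger their incubation starts so that all samples finish together for one autosampler run. Before the animal work, also check binding after 0, 1 and 3 days at 37°C in the intended adjuvant, since buffer stability may not carry over. Carbomer-lecithin, for example, can destroy even thermostable HIV Env trimers in that time. Other antigens may differ, and rapid loss is a reason to try another adjuvant before dropping a candidate.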